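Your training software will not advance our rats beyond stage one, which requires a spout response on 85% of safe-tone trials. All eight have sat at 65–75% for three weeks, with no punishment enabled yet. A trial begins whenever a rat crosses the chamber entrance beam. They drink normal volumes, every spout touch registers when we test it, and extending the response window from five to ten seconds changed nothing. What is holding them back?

Your rats have most likely learned this stage, and the way trials start is capping their score. Every beam crossing counts, but rats also enter to explore, shelter or follow a cage mate. If a quarter to a third of entries aren't for drinking, they will stay at 65–75% indefinitely. That fits the normal intake, the shared plateau and the longer window making no difference.

To check, take a few nights of logs and plot response rate against visit duration. I'd expect misses to cluster in visits of a couple of seconds, with longer visits exceeding 85%. If exits aren't logged, film an hour of the dark phase. Look also for trials starting in quick succession, since a tail or a departing rat can retrigger the beam.

The fix is to start trials only after a rat has stayed inside for one to two seconds, taking the cutoff from your plot, and to allow one trial per entry. If misses also occur on long visits, a nose poke to initiate trials works better. You can return the window to five seconds.

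If you can't change the trigger, lower the criterion to about 60% or advance them manually. I wouldn't restrict water to chase 85%. Record each rat's current response rate before enabling punishment, because those same casual visits will look like avoidance of both tones and understate discrimination. Exclude brief visits from that later analysis using one cutoff for both tones, and report results with and without them, since some quick exits will by then be real avoidance.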